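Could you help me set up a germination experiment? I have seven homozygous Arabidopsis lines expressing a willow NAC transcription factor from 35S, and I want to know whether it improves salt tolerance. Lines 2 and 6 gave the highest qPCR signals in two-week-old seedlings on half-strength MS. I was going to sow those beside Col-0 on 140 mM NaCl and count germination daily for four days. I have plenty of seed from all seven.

Keep all seven for now, and choose among them by expression on salt. Stress can change promoter activity and RNA stability even with 35S. If lines 2 and 6 lose their transcript while germinating, you could dismiss a gene that works.

1. Sow every line and Col-0 with and without 140 mM NaCl, allowing at least three independent pools per condition for RNA.
2. Harvest at 48–72 hours, inside your scoring window. Since salt slows development, consider also comparing seedlings of the same stage after 24 hours of salt or mock treatment.
3. Verify that your references are unaffected by salt, then take ΔCt = Ct(transgene) − mean Ct(references).
4. Work out retention = 2^−(salt ΔCt − control ΔCt). One means no change, while a rise of one cycle means about half remains. Compare any loss with the spread among your pools.
5. Rank the lines by salt ΔCt, lowest first. This ranking decides which to use. Show retention next to the germination curves.

If just one line drops, suspect its insertion site and take another. If independent lines drop together, suspect the construct, and regard a lack of tolerance as inconclusive.

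Your next move would be to test an unrelated reporter with the same promoter and terminator. Should that hold steady, scan the willow transcript for complementarity to Arabidopsis microRNAs induced by stress, even ones not known to target NAC genes. Disrupt candidate sites with synonymous substitutions and transform again. Then grow original lines, recoded lines and Col-0 together on both media. Confirm that the recoded transcript persists, and see whether likely downstream genes and germination track it.

Only recode if you see a drop, as the evidence is too thin to say how often one occurs. A successful redesign would not establish microRNA cleavage, because codons and insertion sites have changed too. Finally, if your lines germinate worse than Col-0, transcript loss alone will not explain it.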